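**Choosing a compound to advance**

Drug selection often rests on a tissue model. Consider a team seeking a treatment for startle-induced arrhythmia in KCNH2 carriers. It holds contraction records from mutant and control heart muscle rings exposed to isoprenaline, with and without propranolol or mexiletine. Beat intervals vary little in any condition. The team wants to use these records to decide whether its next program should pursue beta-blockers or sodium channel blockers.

Protection can be ranked only after the trigger has been reproduced. Here the trigger may lie in sympathetic neurons made hyperactive by the same variant. Isoprenaline acts downstream of them and tends to regularize mutant tissue, so these records cannot settle the choice.

The team should fuse mutant sympathetic organoids to its rings for six weeks, including control muscle with mutant neurons and fully control tissues. After baseline recording, each receives 100 nM atropine to block muscarinic effects, followed by 30 µM nicotine. The endpoint is the standard deviation of interbeat intervals during the first 30 seconds, compared with baseline, with extra beats confirmed on the trace.

Once irregularity appears, the team can test 1 µM propranolol pretreatment and, separately, 50 µM mexiletine before a second nicotine challenge. A drug-free second challenge distinguishes protection from desensitization.

Propranolol may slow beating yet leave it irregular, while mexiletine may suppress the irregularity. However, this mexiletine dose exceeds clinical levels and acts on both nerve and muscle. Evidence across variants is thin, so any ranking needs confirmation in further lines.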